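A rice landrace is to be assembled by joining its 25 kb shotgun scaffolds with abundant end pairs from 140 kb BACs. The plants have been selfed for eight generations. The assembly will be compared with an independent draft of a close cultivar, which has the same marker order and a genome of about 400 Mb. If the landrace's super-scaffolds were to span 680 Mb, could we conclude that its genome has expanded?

This total includes distances inferred from links much longer than the fragments they hold. Such links skip over nearby fragments, which can gather into chains of their own. Wherever several chains thread through one interval, summing their spans measures that interval more than once.

Here each BAC advances five or six scaffolds, so a large excess is expected with no expansion at all. Attributing the extra 280 Mb to transposons would give a biological explanation to a likely counting error.

Abundant ends do not make BACs reliable for ordering such small scaffolds, and the assembly needs shorter-range joins first. Use the cultivar's draft, even if it is in many pieces. Wherever unique alignments put landrace scaffolds one after another on a cultivar scaffold, and two pieces of evidence agree, adopt that order, orientation and approximate spacing without copying bases. Then add the BACs, and see whether the excess largely disappears. For genome size itself, use the original scaffolds plus unassembled reads, since the borrowed gaps describe the cultivar.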